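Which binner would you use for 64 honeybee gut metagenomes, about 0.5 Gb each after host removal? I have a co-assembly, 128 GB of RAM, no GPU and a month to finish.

I'd use MetaBAT 2, with coverage calculated separately for all 64 samples. It needs no GPU, fits easily in 128 GB, and should bin this in an hour or so. Your depth is modest per sample, but 32 Gb in total is good for a community this simple, and 64 coverage profiles give it plenty to work with for the dominant members.

Map each sample to the co-assembly with Bowtie 2, sort the BAMs, and build the depth table with jgi_summarize_bam_contig_depths. Allow a day or two for mapping. Run MetaBAT 2 with a fixed seed at the default 2,500 bp minimum contig length, and try 1,500 bp if much of the assembly falls below that. Assess the bins with CheckM2 and classify them with GTDB-Tk, keeping those at least 50% complete with under 10% contamination. Check the memory requirement for your GTDB-Tk release, as it may approach or exceed your limit.

With a month, I'd also run CONCOCT and SemiBin2 on the same BAMs and combine the three sets with DAS Tool, which often gains a few better genomes. SemiBin2 is particularly worth trying if MetaBAT 2 mixes close relatives, and it runs on a CPU, although training is slower. I'd skip COMEBin without a GPU. If rarer members at 1 to 2x per sample or less bin poorly, add MetaGen, which models raw read counts and can tolerate sparse coverage better than CONCOCT or MetaBAT. It doesn't always help, so compare the bins with CheckM2.

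Your likeliest limitation is the assembly. Gilliamella, Snodgrassella and the bee lactobacilli contain many related strains and species, which fragment a co-assembly, so abundant taxa can give surprisingly poor bins. If that happens, assemble samples individually with metaSPAdes, bin those, and dereplicate everything with dRep at 95% ANI. Individual bees often carry fewer strains, so their dominant members can assemble better even at 0.5 Gb. If your samples are pooled guts, expect less benefit.

Bee gut bacteria are also well covered by isolate genomes. If you mainly need abundances or strain variation, add those references before dereplication and map to the combined set, using inStrain where coverage reaches about 5x. That rescues species that never bin well.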